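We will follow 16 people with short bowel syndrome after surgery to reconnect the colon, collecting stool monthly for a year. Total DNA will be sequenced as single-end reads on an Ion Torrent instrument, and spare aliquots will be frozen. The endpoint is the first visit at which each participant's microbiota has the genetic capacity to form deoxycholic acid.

Onset will be defined by baiE. We will record baiA, baiB, baiCD, baiF and baiH only as a consistency check. They can all be present with scarcely any secondary bile acids, so a majority rule could date onset months too early.

Reads will undergo translated alignment against Bai proteins from Clostridium scindens, Oscillospiraceae CAG:103 and UBA11811, Dorea AM58-8 and Eubacterium c-25, with competing homologs as decoys. Detection will initially require two nonduplicate reads at 80% identity over 30 residues. Narrow references could hide a colonizer indefinitely. Suspected misses will prompt additional references, since relaxed thresholds can recruit baiE-like genes unconnected to a complete operon.

Visits showing baiE with baiG or baiI will be positive, and those showing none will be negative. Remaining visits will be flagged, inspected and assigned by baiE, because neither supporting gene is universal among producers. Shallow negatives preceding onset will be marked as weak.

As these criteria rest on little evidence, we will assay aliquots from either side of onset, looking for a shift toward deoxycholic and lithocholic acids.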